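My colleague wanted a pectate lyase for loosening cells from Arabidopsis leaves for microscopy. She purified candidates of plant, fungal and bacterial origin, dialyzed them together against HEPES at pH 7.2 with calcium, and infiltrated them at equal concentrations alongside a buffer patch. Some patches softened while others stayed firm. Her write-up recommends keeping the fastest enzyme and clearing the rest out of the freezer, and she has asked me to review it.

Keep the tubes for now. This screen shows what works at pH 7.2, but nothing ties the cell preparation to that value. Pectate lyases can prefer strongly acidic or alkaline conditions, so a firm patch may contain a powerful enzyme in an unsuitable buffer.

The essential revision is to find each optimum before choosing a dialysis buffer. Assay desalted protein at 235 nm with 0.2% polygalacturonate and 0.1 mM calcium chloride, using overlapping buffers from pH 3.8 to 10. Dialyze each candidate, without phosphate, at the best pH it tolerates. After spinning and rechecking activity and concentration, infiltrate at 0.4 mg/mL with equal calcium.

Each enzyme then needs its own final dialysate as a neighboring control, since acid or alkali can itself damage tissue. Add an inactivated sample too. Score softening apart from dry necrosis at five hours and daily for up to a week.

Support for this effect in leaves is still sparse. Repeating the HEPES treatments alongside will show how much it matters for these proteins.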